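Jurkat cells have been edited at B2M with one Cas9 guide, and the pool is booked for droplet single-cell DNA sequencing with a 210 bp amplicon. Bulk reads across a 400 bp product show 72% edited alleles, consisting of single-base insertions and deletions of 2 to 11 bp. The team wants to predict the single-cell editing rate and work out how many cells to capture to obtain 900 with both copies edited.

Plan on the bulk rate of about 72%, and size the run in the ordinary way. This follows from tracing an allele from the cell to its genotype call.

1. Begin with the pool. A fraction E of alleles is edited, and a share L of those carries deletions longer than about 40 bp. Small edits therefore make up E × (1 − L) of all alleles, and long deletions make up E × L.

2. Follow the allele into a droplet. It is amplified, barcoded and sequenced, and a call typically requires ten reads and a 20% allele fraction. A poorly recovered allele can fail these filters even with both primer sites intact.

3. Identify the alleles at risk. Long deletions that shrink a short amplicon below roughly 170 bp can be undercounted, although the evidence is limited and the cutoffs are provisional. If all are scored as unedited, the reported rate is E − E × L, or E × (1 − L).

4. Insert this pool's values. Its largest deletion is 11 bp, so the shortest product is 210 − 11 = 199 bp, within the normal panel range. L is zero, and the expected rate is 0.72 × 1 = 72%. No discount or redesign is called for.

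5. Convert alleles to cells. Capturing N cells with genotyping rate g and biallelic fraction b yields N × g × b useful cells, so N = 900 / (g × b).

6. Obtain g and b from the usual pilot, because two alleles in one cell need not be edited independently. For illustration, g = 0.80 and b = 0.60 would require 1,875 captured cells. Allow for the instrument's capture efficiency when loading, and run with standard filters.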